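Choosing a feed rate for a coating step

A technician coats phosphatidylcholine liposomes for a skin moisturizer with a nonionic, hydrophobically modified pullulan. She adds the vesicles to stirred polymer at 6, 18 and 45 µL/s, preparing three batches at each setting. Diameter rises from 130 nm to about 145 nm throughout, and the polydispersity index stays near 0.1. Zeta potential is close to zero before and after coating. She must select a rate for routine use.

The polymer is uncharged, and the vesicles stay essentially neutral. Agreement among slow feeds can mislead when a coating reverses the surface charge, probably because vesicles coated early attract oppositely charged newcomers and form similar clusters at every setting. That situation calls for a trial of very rapid injection. Here no reversal occurs, and the modest growth and narrow distribution are consistent with an ordinary coat. The technician can therefore take the agreement at face value. She should adopt 45 µL/s for convenience, record the stirring conditions and continue her routine size checks.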